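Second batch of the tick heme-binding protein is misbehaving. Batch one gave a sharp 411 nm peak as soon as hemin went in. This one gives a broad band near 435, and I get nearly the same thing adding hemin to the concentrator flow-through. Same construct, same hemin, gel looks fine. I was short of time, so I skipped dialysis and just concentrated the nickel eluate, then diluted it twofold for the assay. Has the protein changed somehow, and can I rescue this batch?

Your protein is probably fine, and the culprit is leftover imidazole. Concentrating does not lower its concentration, so a typical 250 mM eluate still leaves 125 mM in your assay. That is plenty to coordinate hemin and compete with the protein, and hemin-imidazole complexes can give a broad band around 435 nm. Getting the same spectrum from the flow-through points squarely at the buffer.

1. Exchange the protein into the buffer you used for batch one. A desalting column takes minutes, and two passes are worthwhile with this much imidazole. Alternatively, dialyze at 4 °C against at least 200 volumes with two changes, one overnight. Four rounds of tenfold dilution and reconcentration also work, if the protein tolerates it. Aim for well below 1 mM imidazole.

2. Spin out any precipitate and remeasure the protein concentration against the new buffer, since imidazole preparations often absorb at 280 nm.

3. Make fresh hemin stock and add about half an equivalent to 5 to 10 µM protein. Keeping protein in excess stops free hemin from obscuring the peak. You should see the sharp 411 nm band again.

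4. Add the same amount of hemin to the final dialysate or new flow-through. It should look like hemin in clean buffer, with a broad band near 385 nm. If the 435 nm band remains, exchange again.

If you have any batch one left, adding elution buffer to match the current assay before adding hemin makes a quick confirmation. Keep material that has already seen hemin separate, because it may retain heme after desalting.

Should clean protein still fail to give 411 nm, treat it with 1 mM EDTA and desalt again, as leached nickel can tie up histidines. Then run size exclusion and test the peak that matches batch one, since an SDS gel will not reveal aggregation. Only if that fails would I make another prep. Next time you are rushed, desalt before concentrating.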